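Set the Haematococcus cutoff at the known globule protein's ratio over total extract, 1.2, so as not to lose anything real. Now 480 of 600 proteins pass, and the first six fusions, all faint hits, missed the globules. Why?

Your cutoff is almost certainly letting the background through, and you then picked from its faint end. A filter passing 80% of proteins is doing little selecting, but raising it would discard your known protein, so rank by abundance instead. These are the causes I'd consider, in order.

1. Faint hits are the riskiest picks. Their ratios are noisy, especially when the total extract value is missing or imputed, and many are trace contaminants. Globule coat proteins are usually abundant in the fraction, so start with strong, reproducible signals.
2. The marker's ratio is a poor yardstick. In crude preps from starved, harshly broken algae, a real coat protein can be abundant yet unenriched, possibly because it is already plentiful in the extract and contaminants dilute it in the globule fraction. Check its individual peptides and replicates for saturation or noise, but don't set a cutoff from it.
3. The prep may be too dirty, though 1.2 alone doesn't show that. Check normalisation, stain for intact globules and confirm that the marker is among the strongest signals. If it is weak or debris dominates, use gentler breakage and two or three further flotations, including a salt wash.
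4. The fusions could be mistargeted by the tag or host. I'd pursue this only if the known protein also fails in the same assay, so include it if you haven't.

The quickest test uses the data you have. Plot log ratio against abundance in the globule fraction, using iBAQ or length-normalised spectral counts, and mark the known protein, your six, and Rubisco, light-harvesting, ribosomal and mitochondrial proteins. If the marker is near the top in abundance and the globules look intact, try reranking first, even if its ratio is no better than the contaminants'. If it is buried among much stronger contaminants, you need a cleaner prep, ideally in triplicate with a membrane fraction for comparison.

For the next fusions, set aside obvious contaminants and take six to eight of the most abundant proteins found in every replicate, with several unique peptides each. Among similarly abundant ones, favour enriched proteins, homologues of known droplet proteins and lipid enzymes, but include a few unenriched ones too, especially any resembling coat proteins. Abundance is only a guide, so expect a minority to localise. Keep the full list in ranked order, so nothing real is lost by testing the top first.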